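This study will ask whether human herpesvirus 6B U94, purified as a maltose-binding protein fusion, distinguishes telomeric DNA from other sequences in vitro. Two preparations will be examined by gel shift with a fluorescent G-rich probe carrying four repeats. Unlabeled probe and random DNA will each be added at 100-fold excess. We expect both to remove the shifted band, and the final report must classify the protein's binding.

Classify binding from the affinities for both repeat strands, the duplex and scrambled controls matched for length and composition. The competition lanes cannot settle the question. This fusion loses its shift to random DNA, yet by surface plasmon resonance it shows no detectable binding to a scrambled strand and prefers the C-rich strand roughly 100-fold over the G-rich strand.

Each biotinylated DNA will be immobilized at about 60 response units. A blank and twofold protein steps from 50 to 800 nM will be injected in buffer containing 0.1 M NaCl, with three minutes of association and ten of dissociation. The range will be adjusted to bracket each dissociation constant (Kd). Maltose-binding protein alone will serve as a control.

Plateau responses will be fitted to R = Rmax × P/(Kd + P), where P is protein concentration. Curves that do not plateau will be fitted kinetically. Undetectable binding will yield a lower bound on Kd. Duplex selectivity will be judged separately against scrambled duplex.

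The gel will be reported as evidence of DNA binding, and the classification will rest on apparent Kd ratios.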